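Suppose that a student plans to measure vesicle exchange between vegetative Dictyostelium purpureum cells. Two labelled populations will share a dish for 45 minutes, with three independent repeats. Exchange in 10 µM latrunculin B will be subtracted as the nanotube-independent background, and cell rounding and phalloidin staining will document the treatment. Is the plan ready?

Notice that the checks concern the drug's immediate target, whereas the subtraction depends on something further downstream. A treatment can pass every check of the first sort and leave the structure of interest standing, or even encourage it.

Rounded cells with little F-actin therefore say nothing decisive about nanotubes. In the related D. discoideum, this very dose increases tubes about 25-fold, with microtubules a possible support, and changing to 5 µM latrunculin A still permits them. Should D. purpureum respond similarly, the student could subtract too much and wrongly dismiss tube-mediated exchange. That response cannot be assumed, but neither can its absence, so the plan is not ready.

The tubes themselves must be counted, in living cells, because fixation damages them. The student should add 50 µM cytochalasin D, alone and with latrunculin B, since both treatments leave D. discoideum without detectable tubes. After 20–60 minutes at matched DMSO, all four arms, including vehicle, should be imaged in brightfield stacks at 0.2–0.5 µm spacing. Cytochalasin can supply the background if tubes are visible without it and essentially absent among about 1,000 cells treated with it.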